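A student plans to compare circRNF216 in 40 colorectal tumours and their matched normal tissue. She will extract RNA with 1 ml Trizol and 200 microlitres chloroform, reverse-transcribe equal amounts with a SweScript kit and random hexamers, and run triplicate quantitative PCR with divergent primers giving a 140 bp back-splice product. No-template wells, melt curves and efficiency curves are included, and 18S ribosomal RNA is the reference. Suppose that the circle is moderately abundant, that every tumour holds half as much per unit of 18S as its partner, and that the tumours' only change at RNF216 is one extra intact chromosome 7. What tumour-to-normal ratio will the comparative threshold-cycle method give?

Half as much circle per unit of 18S means that each tumour should cross the threshold one cycle later than its partner after normalization. That gives a ΔΔCt of +1 and a ratio of 0.5.

Trizol preparations can carry over some genomic DNA, and the tumours have an extra copy of RNF216, so could DNA inflate their signal? It would have to provide a template for the divergent primers. On an intact chromosome these point away from each other, and the back-splice junction does not exist. A tandem duplication of the exons could bring the primers face to face, but gaining a whole chromosome creates no such arrangement. Mispriming on trace DNA would be far too inefficient to compete with a moderately abundant cDNA, and an appreciable wrong product would normally show in the melt curves. DNA also contributes negligibly to the enormous 18S signal.

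The simple calculation therefore holds. She will obtain a tumour-to-normal ratio of about 0.5, with ordinary pipetting scatter across the 40 pairs.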